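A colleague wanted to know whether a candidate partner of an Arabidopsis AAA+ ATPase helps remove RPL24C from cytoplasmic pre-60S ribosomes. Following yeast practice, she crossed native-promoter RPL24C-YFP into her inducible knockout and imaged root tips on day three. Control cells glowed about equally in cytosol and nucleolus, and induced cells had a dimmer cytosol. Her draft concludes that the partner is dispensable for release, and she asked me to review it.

The conclusion does not follow, because a real block can look just like this. Unlike its yeast and human counterparts, Arabidopsis RPL24C-YFP starts strongly cytosolic, and that signal falls when release fails. The microscope adds free and bound protein together, so retention on particles can increase inside a shrinking total.

I recommend repeating the experiment with YFP-NOG1-1. It is normally nucleolar and, judging from yeast, cannot leave the particle until RPL24C does. A block should therefore light up a previously dark cytosol.

Verify that dark baseline in uninduced roots, then image both groups on day three with identical settings. Score the increase in mean cytosolic intensity after subtracting background. The imaging evidence for this reporter is thin, so derive the cutoff from variation among control roots.

Other maturation defects could also move NOG1-1. Before assigning the partner a role, isolate cytosolic 60S fractions from callus six days after induction and analyze them by mass spectrometry, normalized to total signal. Failed release should enrich RPL24C, NOG1-1 and BUD20 over controls.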